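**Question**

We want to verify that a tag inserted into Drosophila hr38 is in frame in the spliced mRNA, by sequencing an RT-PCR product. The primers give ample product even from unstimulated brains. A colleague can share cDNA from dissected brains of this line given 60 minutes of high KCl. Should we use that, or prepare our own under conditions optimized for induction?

**Model answer**

The shared material captures a developing response at one fixed time, and sampling too soon makes slow effects look small. A working knockdown in cultured mouse neurons can similarly seem inactive if their electrical properties are recorded before about two weeks. The effect probably applies to this cDNA: KCl induces hr38 more slowly than optogenetic firing does, so measuring its induction calls for about 90 minutes instead of 60.

Our question, however, concerns sequence. Weak induction could matter only if it left too little template, and even unstimulated brains supply enough. More copies would show the same reading frame. Use the colleague's 60-minute cDNA, amplify across the insertion and read both junctions as usual.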